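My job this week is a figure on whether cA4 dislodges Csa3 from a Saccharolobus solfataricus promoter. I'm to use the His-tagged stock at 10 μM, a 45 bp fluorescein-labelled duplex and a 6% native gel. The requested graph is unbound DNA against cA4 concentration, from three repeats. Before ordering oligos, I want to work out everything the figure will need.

At 10 μM, I should expect Csa3 to precipitate with the duplex. The requested curve will rise, likely because cA4 keeps the mixture soluble, even with the faint complex still there. By itself it won't answer the question.

So I'll order an unrelated 45 bp duplex as well and give it the same treatment at equal input. No cropping off the wells. I'll graph free, complex, well and smear as fractions of the DNA-only total, plus one minus their sum for what has vanished. Per-lane percentages would hide that last part.

I also need thermophoresis time. Samples get 5 minutes at 6000 rpm first, with protein and DNA measured on either side of the spin. If I lose a lot, I'll try less protein and recheck. Both duplexes get titrations with no ligand, excess cA4 and a nonbinding analogue.

Promoter Kd should change little, though twofold weakening is possible, so the replicates must be tight. The legend will mention weaker promoter binding only if Kd with cA4 divided by Kd without rises beyond replicate error and the analogue's effect.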